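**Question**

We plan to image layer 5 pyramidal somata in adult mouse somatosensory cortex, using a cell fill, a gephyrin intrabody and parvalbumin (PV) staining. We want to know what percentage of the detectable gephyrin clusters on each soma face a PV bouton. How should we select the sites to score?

**Best answer**

Selecting by one marker can exclude real cases that lack it. Prion blots, for instance, miss contamination on steel if a protease-induced band shift is compulsory.

That does harm when the excluded cases belong in the answer. In a synapse census they do: roughly 20–35% of somatic inhibitory synapses can lack detectable gephyrin. Results vary between labs, so anyone counting synapses should check with presynaptic markers plus GABA-A receptors, scoring gephyrin separately.

Your denominator, though, is detectable gephyrin clusters. Synapses without one enter neither half of your fraction, however many there are. Select on gephyrin as usual. Segment the clusters at the somatic surface, score each for an apposed PV bouton, and report the percentage of clusters per cell and animal.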